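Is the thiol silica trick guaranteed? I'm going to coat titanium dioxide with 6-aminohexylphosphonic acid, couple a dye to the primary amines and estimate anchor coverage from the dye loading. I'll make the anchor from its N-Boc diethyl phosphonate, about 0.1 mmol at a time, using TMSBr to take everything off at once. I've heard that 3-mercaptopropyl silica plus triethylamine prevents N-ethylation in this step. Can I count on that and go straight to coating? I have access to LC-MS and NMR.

No, it isn't guaranteed for your anchor. The pair works at the bench for piperidin-2-yl diethyl phosphonates with sulfur-heterocycle amides, but neither the side reaction nor the cure is established for primary amines.

It is worth a quick test. An N-ethylated anchor would still bind titania through its phosphonic acid but could couple differently with your dye, distorting the coverage estimate.

Run two deprotections of a few milligrams each, one with TMSBr alone and one with both additives. Quench them and search the LC-MS data for a peak at your target mass plus 28.

- When the plain reaction lacks that peak, you can leave the additives out.
- When only the plain reaction has it, keep them in.
- When both have it, you need proton NMR, because unfinished monoethyl ester weighs the same as N-ethyl product. Use the additive-treated sample, desalted so that triethylammonium doesn't mislead you. For O-ethyl, extend the time or raise the TMSBr. For N-ethyl, try a larger charge of thiol silica.

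Here is the additive recipe to try first, which you can scale down for the test. For 0.1 mmol, dry the substrate together with 3.5 equivalents of 3-mercaptopropyl silica (roughly 290 mg of 1.2 mmol/g material) on high vacuum for at least 30 minutes. Add dry acetonitrile until it stirs freely, followed by 6.0 equivalents of triethylamine (84 µL). After 5 minutes at room temperature, cool to 0 °C and add 5.0 equivalents of TMSBr (66 µL) dropwise in acetonitrile. Stir for 12–48 hours at room temperature, until no ester or Boc remains.

A possible workup is to filter, strip the solvent, hydrolyze in aqueous methanol and desalt on reversed phase. Freeze-drying from 0.1 M aqueous HCl gives the hydrochloride if you need it for an aqueous coating bath.

Run the two small reactions first, and coat with material from whichever conditions give the clean anchor.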